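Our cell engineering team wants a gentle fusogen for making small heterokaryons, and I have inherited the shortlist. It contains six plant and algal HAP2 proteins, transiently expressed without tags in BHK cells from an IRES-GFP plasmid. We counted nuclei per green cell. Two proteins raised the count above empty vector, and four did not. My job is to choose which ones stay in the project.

The mild fusogens we want are the ones this screen could miss. A downstream IRES-GFP can leave a weak but working protein with no visible fusion, and green cells do not prove that enough of it was made. I do not know whether HAP2 is affected, so I will check before discarding any. I will express all six untagged and alone on their transcripts, move GFP to parallel wells, and count nuclei beside the original constructs and positive and negative controls at matched times. The cassette-free results will decide the shortlist.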